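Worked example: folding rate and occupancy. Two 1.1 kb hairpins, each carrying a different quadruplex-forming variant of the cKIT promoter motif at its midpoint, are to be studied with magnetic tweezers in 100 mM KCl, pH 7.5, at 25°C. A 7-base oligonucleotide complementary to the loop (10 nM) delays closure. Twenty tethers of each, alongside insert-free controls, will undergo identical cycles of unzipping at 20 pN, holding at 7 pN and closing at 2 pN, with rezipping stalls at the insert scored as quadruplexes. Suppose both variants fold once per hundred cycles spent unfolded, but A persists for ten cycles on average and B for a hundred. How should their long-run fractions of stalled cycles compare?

The stalls are scored at a known position, the midpoint of the stem, roughly 550 bp from the loop. That matters because other things can interrupt rezipping, including a bound oligonucleotide or a misfolded stretch of single strand. Could those be counted as quadruplexes often enough to change the comparison?

They would have to occur at the insert and recur over many cycles. The oligonucleotide is directed at the loop, where it holds the hairpin fully open, an extension hundreds of nanometres from that of a midpoint stall. A 7-base duplex at a stray site would also be short-lived, and ordinary secondary structure is pulled apart at 20 pN, so neither should return at the same spot for ten or a hundred cycles. The insert-free controls share the oligonucleotide and flanking sequence and would reveal any such background. The stalls can therefore be counted as quadruplexes.

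Each tether then alternates between two states. With a folding probability of 0.01 per unfolded cycle, an unfolded spell lasts 100 cycles on average for both variants. The long-run stalled fraction is the mean folded spell divided by the sum of the mean folded and unfolded spells.

For A, the fraction is 10/(10 + 100) = 0.091, or about 9%.

For B, the fraction is 100/(100 + 100) = 0.50, or 50%.

The ratio of folded to unfolded cycles differs tenfold, at 0.1 for A and 1 for B, exactly as the lifetimes do. The stalled fractions differ by less because a molecule that is already folded cannot fold again, so B has fewer opportunities. Over 1,000 cycles, A would fold about nine times and B about five.

B should therefore stall in about half of all cycles and A in about one in eleven, a 5.5-fold difference arising entirely from persistence.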